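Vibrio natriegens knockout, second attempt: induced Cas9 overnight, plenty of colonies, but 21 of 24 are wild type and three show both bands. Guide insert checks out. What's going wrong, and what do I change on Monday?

Most likely, cells that escaped cutting took over during overnight induction. V. natriegens grows fast enough for rare Cas9 mutants to dominate by morning, even with a correct guide insert. Weak induction or a poor guide comes next.

On Monday, start with the three mixed colonies, because they probably contain your knockout. Restreak them on antibiotic plus inducer and test eight colonies from each, using primers outside the homology arms so that donor DNA can't fool you. Confirm loss of the gene with an internal pair. Keep the plates at room temperature until then, as this organism survives poorly in the fridge.

Alongside that, grow fresh transformants to early log phase and plate dilutions directly on selective agar with and without inducer, including a no-guide control. If you get roughly a hundredfold or greater guide-dependent killing, cutting works, so screen those survivors and drop the overnight step. If counts barely change, sequence the whole plasmid, titrate fresh inducer and try two new guides.

If killing is strong but survivors remain wild type, repair is limiting. Lengthen the arms to about 1 kb, or switch to TfoX-induced natural transformation with a PCR donor carrying 3 kb arms, inducing Cas9 afterwards.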